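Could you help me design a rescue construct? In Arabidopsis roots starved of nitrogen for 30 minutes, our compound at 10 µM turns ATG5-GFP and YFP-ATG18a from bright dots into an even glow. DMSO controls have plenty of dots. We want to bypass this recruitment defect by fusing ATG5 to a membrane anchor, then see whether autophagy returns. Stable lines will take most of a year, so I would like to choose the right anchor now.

First find out whether ATG5 has left the membranes at all. A dot appears only when enough molecules cluster to outshine their surroundings. ATG5 scattered over tiny, stalled membranes would give the same glow, and you could spend a year repairing a step that works.

1. Prepare fed, starved plus DMSO, and starved plus compound roots in independent replicates. Use your imaging lines, 10 µM and 30 minutes. Include a starved atg5 null mutant.
2. Homogenize in cold sucrose buffer without detergent. Clear twice at 1,600 × g for 15 minutes and save some lysate. Spin the rest at 137,000 × g for 20 minutes.
3. Blot lysate, supernatant and pellet for ATG18a and ATG5, including the ATG12–ATG5 conjugate. The lysate reveals altered abundance or conjugation. Check separation with PIP2;7 for membranes and UGPase for soluble protein.
4. Within each replicate, divide the treated pellet's target/PIP2;7 ratio by the DMSO pellet's ratio. This is the deciding measurement.
5. Separately resolve ATG8 from ATG8–PE on a 13% gel with 6 M urea. The lipidated band is the one missing from atg5. A time course with and without concanamycin A helps distinguish reduced production from faster degradation.

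If the result of step 4 is well below one and totals are steady, recruitment or retention is probably impaired, and an anchor is worth designing.

If it is near or above one, shelve the anchor. Reduced ATG8–PE would direct your rescue toward events after membrane association, up to and including lipidation. Preserved ATG8–PE would suggest an assembly defect that spares lipidation.

A crude pellet holds many membranes and sometimes aggregates. Test for aggregation by flotation, and use immunoelectron microscopy if you need to know which membrane carries ATG5. Check root viability and seek genetic confirmation too, since the compound may have several targets.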